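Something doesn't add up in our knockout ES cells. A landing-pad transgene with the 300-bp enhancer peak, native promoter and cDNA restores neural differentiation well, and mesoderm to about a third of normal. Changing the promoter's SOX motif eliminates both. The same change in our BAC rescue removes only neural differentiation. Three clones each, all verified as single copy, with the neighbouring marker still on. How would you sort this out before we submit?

The likeliest explanation is that the BAC contains redundant mesoderm regulatory sequence missing from the small transgene. With only the 300-bp peak, mesoderm expression is marginal and depends on the SOX motif, while neural expression needs it in both settings. Rescue to only a third of normal fits this, since a barely sufficient construct can exaggerate a motif's role. Altered spacing or missing introns are next, followed by a lineage-specific landing-pad effect, which an active neighbouring marker doesn't exclude.

First, measure transgene RNA in all four genotypes alongside wild type and knockout, in ES cells and early in both differentiations, before cell composition diverges. I'd expect the mutant BAC to retain mesoderm expression, with the intact small construct already low.

Then use mesoderm ATAC-seq or H3K27ac data to choose sequence to add back, starting with a fragment of several kilobases spanning the peak and both flanks, and test it with both promoters at the same pad. The length needed is uncertain, so check that the intact version brings both lineages close to wild type before interpreting the mutant. Recovery of mesoderm alone in the mutant would support redundancy. If nothing restores it, try a genomic version with native spacing, ideally the BAC at that pad. The strongest check on the biology is making the same motif edit endogenously in wild-type cells.

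If you need to submit now, report both results and conclude that the motif is required for neural rescue, while its mesoderm requirement depends on construct context. Present redundancy as a hypothesis.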